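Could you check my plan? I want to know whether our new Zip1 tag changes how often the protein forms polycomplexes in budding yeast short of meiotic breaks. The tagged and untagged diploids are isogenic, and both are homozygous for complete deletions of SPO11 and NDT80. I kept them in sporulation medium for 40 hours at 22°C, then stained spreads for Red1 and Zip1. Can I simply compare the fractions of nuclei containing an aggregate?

A hasty verdict that arrest has spoiled these slides would be wrong. Prolonged ndt80 arrest distorts comparisons of weak spo11 alleles, probably because residual activity keeps adding breaks and restores synapsis more in some than in others. Your strains have no Spo11, so waiting cannot add Spo11 breaks.

Go ahead with your comparison. Code the slides, score at least 100 Red1-positive nuclei per culture, and divide the number containing a polycomplex by the number scored. Compare tagged and untagged strains across independent cultures, and report the result as polycomplex frequency in arrested cells.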